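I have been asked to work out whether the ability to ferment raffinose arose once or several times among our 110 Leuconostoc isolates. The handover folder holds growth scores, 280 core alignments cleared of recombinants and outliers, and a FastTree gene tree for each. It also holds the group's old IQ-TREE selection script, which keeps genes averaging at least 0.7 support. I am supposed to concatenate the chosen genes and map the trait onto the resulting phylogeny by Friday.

These supports were produced by FastTree's SH-like test, which scores much more generously than the SH-aLRT test the script expects. At 0.7, I would probably count origins on an essentially unfiltered tree. I will first rerun each locus with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, take the mean internal support with zeros included, divide by 100, and then apply the cutoff. Since filtering is not proven to improve accuracy, I will map raffinose use on both the filtered and all-locus trees and see whether my count changes.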